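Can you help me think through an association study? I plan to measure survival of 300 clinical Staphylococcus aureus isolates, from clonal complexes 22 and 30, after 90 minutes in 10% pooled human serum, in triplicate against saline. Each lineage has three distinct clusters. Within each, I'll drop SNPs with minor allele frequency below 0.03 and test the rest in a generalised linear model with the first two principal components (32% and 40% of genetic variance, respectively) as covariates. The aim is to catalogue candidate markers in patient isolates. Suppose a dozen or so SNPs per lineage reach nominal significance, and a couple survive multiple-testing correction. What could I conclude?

I first wonder whether two principal components are enough. Three clusters need two axes to separate them, and these capture a substantial share of the variation, so the choice fits the structure. Another correction could reorder borderline hits, and finer clonal relatedness could still carry linked passengers. That matters greatly for claiming causation, but much less for cataloguing markers.

Then I consider what the liquids do. Serum supplies nutrients and can clump staphylococci, while saline supplies no food and may stress them. Complement does not readily lyse this organism, so the ratio reflects net recovery after antimicrobial exposure, growth and aggregation. Ninety minutes limits growth and starvation, and serum contains little fibrinogen to drive clumping. I doubt these effects dominate, although I would disperse the cells consistently before counting.

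I would conclude that the couple of corrected hits are reasonable candidate markers of serum survival within their lineage, possibly tagging linked variants. The other nominal hits are only leads, since a few hundred null tests would yield a dozen by chance. I would list the two tiers separately with effect sizes and cluster distributions, and reserve causal claims for variants confirmed by allele exchange.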